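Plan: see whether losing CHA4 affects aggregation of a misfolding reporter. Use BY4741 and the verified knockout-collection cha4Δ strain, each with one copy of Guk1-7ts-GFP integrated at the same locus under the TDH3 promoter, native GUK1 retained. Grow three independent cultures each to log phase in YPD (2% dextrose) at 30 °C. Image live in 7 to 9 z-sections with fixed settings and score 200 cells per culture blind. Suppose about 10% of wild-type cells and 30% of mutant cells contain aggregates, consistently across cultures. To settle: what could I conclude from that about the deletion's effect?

Let's start with what we count: cells with a GFP focus bright enough to stand out from the cytoplasm. That depends on both folding and reporter abundance, so could the mutant simply make more? We have one copy at the same locus, driven by TDH3 in the same medium and growth phase. Cha4 regulates serine and threonine catabolism, giving us no reason to expect its loss to boost an already very strong glycolytic promoter. Tripling the affected fraction would probably take an appreciable increase, which we would see as brighter cells at our fixed settings. Slower clearance could also raise brightness, but that would itself be a quality control effect.

We might also wonder about a stray mutation in the collection strain. The background is matched and the deletion verified, so this is the less likely explanation, and adding CHA4 back would confirm the attribution. If the deletion did nothing, we would expect both strains near 10%.

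We can therefore conclude that losing CHA4 raises the fraction of cells with reporter aggregates about threefold, or 20 percentage points, under these conditions. That is consistent with poorer handling of this misfolded protein, although it doesn't tell us whether folding, degradation or sequestration changed.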